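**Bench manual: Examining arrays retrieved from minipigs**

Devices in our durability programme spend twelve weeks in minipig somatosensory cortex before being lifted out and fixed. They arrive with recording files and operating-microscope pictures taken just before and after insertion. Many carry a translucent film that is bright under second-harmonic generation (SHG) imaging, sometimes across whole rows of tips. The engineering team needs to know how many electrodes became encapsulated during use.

Healthy pia and scar both contain fibrillar collagen, so both produce SHG. Pia that peels off with a device can cover tips that sat in cortex, making much of an array look encapsulated. Deleting vessels from the image leaves the membrane's collagen behind and discards your best means of identifying it.

1. Acquire tiled stacks of the entire array before cleaning, which could tear the film. Use side views to record whether tissue lies at the base, shanks, or tips.

2. Trace vessels in the view facing the tips. Their collagenous walls preserve a recognisable branching pattern.

3. Use the post-insertion picture to place the electrode grid on the pre-insertion picture. Mirror your tracing and overlay it, since the surgeon and microscope looked from opposite sides. This is the decisive comparison, because matching vessels identify pia that existed before implantation.

4. Shift and rotate the overlay, and confirm that the fit worsens. Evidence for this method is slim, so guard against chance resemblance in every animal.

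5. Review recordings from the matched electrodes, because the image cannot show whether they ever pierced the pia. Large spikes support penetration followed by displacement at retrieval. Include the final weeks, as meningeal growth can slowly lift an array. Weak signals settle nothing.

6. Search separately for new growth, since scar can coexist with pia. Add a nuclear stain if fixation was prompt. Highly cellular collagen running from the base along the shanks without clear vessels suggests fibrosis but does not prove it.

7. Label each electrode's adherent tissue as pial, probably fibrotic, or unresolved. Exclude pial tissue from the encapsulation count, and give totals with and without unresolved electrodes so the engineers can see the uncertainty.

If pictures or visible vessels are missing, report collagen-rich adherent tissue whose origin and position in the living animal are undetermined.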